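Single-molecule energy transfer is used to count open and compact forms of a protein by sensing the distance between two attached dyes. With the protein EF-Tu, even flash-freezing in glycerol can unpredictably add a signal that passes for the compact form. Nobody knows why, so thawed samples are checked against never-frozen ones.

Even the careful version of a temperature treatment can thus change a sample, and it takes an untreated portion to reveal the change.

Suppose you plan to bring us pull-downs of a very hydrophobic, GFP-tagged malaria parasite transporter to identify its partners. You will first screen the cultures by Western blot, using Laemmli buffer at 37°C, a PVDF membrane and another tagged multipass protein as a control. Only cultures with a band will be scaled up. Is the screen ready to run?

Every sample in this plan receives the careful treatment, and none is spared for comparison. Warming instead of boiling is your equivalent of flash-freezing in glycerol. The error runs the other way, however, since here a signal is lost. Even 37°C can wipe out a very hydrophobic protein's band, probably through aggregation, while a multipass control looks normal. You could drop a culture containing perfectly usable bait. Evidence for this is limited, but checking takes only a few lanes.

We ask you to add a room-temperature condition from the start. Digest the washed cells with DNase I to reduce viscosity, then mix with an equal volume of room-temperature 2× Laemmli buffer. Leave half on the bench and warm half to 37°C, both for about 45 minutes. Run equal loads with untagged controls and include a long exposure. If you already have a negative from warmed material, repeat at room temperature from a fresh pellet, because cooling the old lysate may not undo the damage.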